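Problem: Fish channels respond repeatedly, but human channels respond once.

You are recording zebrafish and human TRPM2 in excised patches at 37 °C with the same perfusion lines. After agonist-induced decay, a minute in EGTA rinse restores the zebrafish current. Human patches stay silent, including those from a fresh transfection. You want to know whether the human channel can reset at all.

Do not conclude that it cannot. Your rinse retains around 1 nM Ca²⁺, low enough to release the fish channel but apparently enough to keep the tightly binding human inactivated state locked. Rinse instead with 10 mM CDTA, free of both Mg²⁺ and ADP ribose, for up to several minutes. This lowers calculated Ca²⁺ to the low picomolar range, where part of the response can return. Support for this is only qualitative, so compare matched EGTA and CDTA rinses within a patch. Success does not show that channels reset in living cells.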